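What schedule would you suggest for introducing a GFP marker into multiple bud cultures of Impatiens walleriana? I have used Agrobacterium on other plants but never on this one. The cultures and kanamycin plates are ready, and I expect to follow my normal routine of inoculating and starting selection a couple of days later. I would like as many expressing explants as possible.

Co-cultivate for six days on nearly dry filter paper before starting selection. Your normal two days would probably give no expression, because these buds respond well only after six or seven. Put ten drained clusters in each 100 mm dish, with about 40 µL of inoculation medium on the paper and no agar, and keep them dark at 24°C. Scarce moisture curbs overgrowth for up to ten days, although you should watch for drying. The evidence is slim, so check shorter and longer periods on your own cultivar.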